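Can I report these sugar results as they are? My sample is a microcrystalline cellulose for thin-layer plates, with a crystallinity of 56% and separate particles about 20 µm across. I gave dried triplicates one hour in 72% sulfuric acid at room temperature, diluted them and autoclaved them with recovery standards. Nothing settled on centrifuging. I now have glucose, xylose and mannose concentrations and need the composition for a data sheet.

Most people would keep the one-hour preparation and convert the concentrations straight to polymer percentages, and that is right for your sample.

An hour can fall short with certain coarse, agglomerated grades, even at ordinary crystallinity. Part of their cellulose stays solid, making glucan look low and the hemicellulose share high. Those grades are candidates for ball-milling and a four-hour swell at room temperature. Your powder consists of separate 20 µm particles, so the acid has no large agglomerates to penetrate, and the absence of a pellet agrees with that.

Go ahead with the usual calculation:

Polymer % = 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional recovery of the standard).

Use 0.90 as the anhydro factor for glucose and mannose and 0.88 for xylose. With concentration in mg/mL, enter volume in mL and mass in mg. Confirm, as always, that the total is near 100% without rescaling, then report the mean and spread of your triplicates.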